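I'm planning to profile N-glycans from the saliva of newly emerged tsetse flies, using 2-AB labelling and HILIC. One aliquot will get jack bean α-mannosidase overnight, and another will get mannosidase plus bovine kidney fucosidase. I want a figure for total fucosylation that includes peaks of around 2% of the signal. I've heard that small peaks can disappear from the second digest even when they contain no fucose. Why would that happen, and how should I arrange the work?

Give those peaks a separate β-N-acetylglucosaminidase digest and a mass check before counting any as fucosylated. In tsetse saliva, minor fucose-free glycans ending in GlcNAc do partly survive mannosidase and then vanish when Sigma-Aldrich bovine kidney fucosidase is included overnight.

They survive because terminal GlcNAc protects its arm. They probably vanish because the fucosidase contains a trace of glucosaminidase, which would uncap the arm for mannosidase, although fuller trimming of exposed mannose could also move them. This plan protects your figure in either case.

1. Reserve undigested material for a control and for mass spectrometry.
2. Treat one aliquot with Streptococcus pneumoniae β-N-acetylglucosaminidase alone, in 10 μL of 50 mM sodium acetate for 16 hours at 37°C. Run it beside the control. Peaks that disappear have terminal GlcNAc.
3. Determine the composition of each candidate in the undigested material. Fucose contributes 146 Da and GlcNAc 203 Da. This step decides your total, since one glycan can have both.
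4. To see whether your fucosidase is responsible, incubate the labelled pool with and without that enzyme alone, using the buffer, dose and time of the combined digest. A loss of 203 Da shows glucosaminidase activity, and a loss of 146 Da from the candidate shows real fucose. If the candidate is unchanged, look at the mannosidase step or your handling.
5. If you find the side activity, the first thing to try is a recombinant fucosidase or a shorter incubation. Repeat step 4 to see whether it helped, and confirm that a fucosylated standard is still cleaved.

Keep any assignment where MS/MS of undigested material confirms fucose. Add other peaks when their composition includes fucose, and leave out those supported only by disappearance from the combined digest.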